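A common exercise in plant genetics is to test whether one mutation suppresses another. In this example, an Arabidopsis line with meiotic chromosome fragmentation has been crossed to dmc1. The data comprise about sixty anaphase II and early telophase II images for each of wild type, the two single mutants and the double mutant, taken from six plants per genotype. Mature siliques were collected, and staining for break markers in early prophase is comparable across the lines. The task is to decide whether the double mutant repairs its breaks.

The natural first move is to count the cells with fragments and compare genotypes, and here that is correct. Such counts overstate repair when they come from cells whose sisters are still joined, from metaphase I through metaphase II, because cohesion probably keeps broken pieces in position. These images were all taken after sister separation. They can be read at face value, with no adjustment or further collection.

1. Conceal the genotype labels, keeping a key that links each image to its plant. Set aside any spread too crowded to interpret, using the same standard throughout.

2. Record the number of fragments and chromatin bridges in each cell. Unequal groups of whole chromosomes are expected when DMC1 is missing and should not be entered as breakage.

3. For each plant, divide the number of cells with fragments by the number scored. Summarize severity as well, for example as fragments per cell, because a percentage near its ceiling can obscure partial improvement.

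4. Compare the double mutant with both single mutants, using the six plants as replicates. Wild type shows how much apparent damage the preparation itself produces.

5. Count seeds per silique for each plant. The benchmark for full rescue is the low yield of dmc1, since repair does not prevent univalents from segregating at random.

6. Draw the conclusion. The prophase staining indicates that breaks are formed, so fragmentation near the dmc1 level, supported by similar seed set, means that repair has been restored. An intermediate level indicates partial suppression. Damage as frequent and severe as in the original line means that no rescue has been detected.

If the double mutant does improve, a useful next experiment is to remove RAD51 or XRCC3 as well. The return of severe damage would indicate that the improvement depends on recombination.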